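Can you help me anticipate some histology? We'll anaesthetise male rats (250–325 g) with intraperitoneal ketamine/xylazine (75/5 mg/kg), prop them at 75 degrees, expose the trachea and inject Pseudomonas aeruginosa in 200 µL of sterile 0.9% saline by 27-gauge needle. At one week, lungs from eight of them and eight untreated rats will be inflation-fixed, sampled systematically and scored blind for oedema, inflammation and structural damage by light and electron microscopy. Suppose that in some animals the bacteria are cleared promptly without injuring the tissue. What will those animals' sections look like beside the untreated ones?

Animals that clear the bacteria still differ from untreated rats in having received fluid, anaesthetic and a tracheal puncture, so the question is whether any resulting change lasts seven days.

The saline amounts to roughly 0.6 to 0.8 mL/kg. Its 200 µL compares with a tidal volume of about 2 mL and a lung capacity of 10 mL or more. It will wet some dependent regions, but falls far short of a lavage and removes no surfactant. Rat alveolar epithelium absorbs isotonic fluid at very roughly 20% or more per hour, so it should be gone within a day, against 168 hours available. Even severalfold slower absorption would leave no oedema.

Xylazine can cause pulmonary oedema in rats, but that is associated with doses several times the 5 mg/kg used here. An hour or so of anaesthesia may cause minor collapse of dependent lung, which reverses on waking. The needle wound is only about 0.4 mm wide and lies outside the sampled parenchyma.

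Clearance itself may recruit neutrophils even without injury. Such a response peaks within a day or two, and the cells are removed over the following few days. Macrophages subside more slowly, so a slight focal excess, or a few prominent phagolysosomes on electron microscopy, could remain. Shifting a systematically sampled score would require a persistent stimulus or real tissue damage. Prompt, harmless clearance excludes both, and a saline suspension leaves no carrier material to sustain a reaction.

Those animals' sections should therefore look essentially like the untreated ones, with open, dry alveoli, thin septa, an intact air–blood barrier and scores in the same background range. An occasional small macrophage or lymphoid cluster is possible, but is unlikely to let a blinded scorer separate the groups.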